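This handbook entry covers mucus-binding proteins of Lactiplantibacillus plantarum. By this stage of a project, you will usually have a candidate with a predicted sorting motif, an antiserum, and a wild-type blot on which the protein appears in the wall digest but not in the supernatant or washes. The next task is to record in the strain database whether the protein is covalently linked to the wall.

1. Grow the wild type beside a sorting-motif mutant or a strain lacking every sortase. This is the essential step, because a protein can stay out of the supernatant, withstand both washes and emerge on wall digestion without any sortase. Add a target deletion to verify the antiserum.
2. Save the supernatant. Treat separate aliquots with buffer, 0.5% SDS (25 °C, 90 minutes) and 1 M LiCl (42 °C, one hour), since detergent and salt remove different proteins.
3. Digest another aliquot with mutanolysin in 0.5 M sucrose with protease inhibitors, to limit lysis and degradation.
4. Match loads by optical density multiplied by culture volume, so that strains are comparable. Probe a known non-covalently bound protein to show that the washes worked.
5. Inspect all fractions. A shift into the mutant's supernatant or washes justifies recording motif-dependent or sortase-dependent anchoring, even with plenty left in the digest.
6. Without a shift, record "tightly wall-associated," because fractionation cannot decide. Then test retention on purified walls boiled in SDS, or demonstrate the bond directly by mass spectrometry.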